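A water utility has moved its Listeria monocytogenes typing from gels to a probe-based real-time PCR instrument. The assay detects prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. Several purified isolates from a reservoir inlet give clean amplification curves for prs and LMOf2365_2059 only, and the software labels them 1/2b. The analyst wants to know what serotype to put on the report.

Start from what produces a curve. A probe reports that a gene is present, whereas serotype is defined by O and H antigens. The two are usually inherited together, but a strain can gain or lose a marker while keeping its antigens.

Besides prs, ordinary 4b carries LMOf2365_2059 and LMOf2365_1900. Subtract the latter, as in sequence type (ST) 782, and the observed pair remains. Ordinary 1/2a carries prs and lmo0737. Subtract lmo0737 and add LMOf2365_2059, and the same pair appears. Both kinds of strain occur in surface water, so these curves cannot restrict an isolate to 1/2b, 3b or 7. Gels, repeat runs and in silico PCR would all agree, because they examine the same genes.

The deciding evidence must therefore come from elsewhere. Sequence each isolate and cluster it with references of known serotype by core-genome multilocus sequence typing. Identify the clone, since ST782 shares lineage I with true 1/2b. Alternatively, test live cultures with full O and H antiserum panels. Until then, report "PCR profile IIb, serotype unconfirmed."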